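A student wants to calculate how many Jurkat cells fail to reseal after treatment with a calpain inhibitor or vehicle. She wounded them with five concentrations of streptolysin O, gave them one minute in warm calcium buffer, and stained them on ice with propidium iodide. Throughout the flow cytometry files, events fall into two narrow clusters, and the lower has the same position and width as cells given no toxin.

Fluorescence equals baseline plus admitted dye. Sealed cells therefore remain at baseline, open cells become bright, and partly sealed cells land between. When that third class exists, valley gating undercounts failure, and the boundary belongs just above unwounded cells.

Here the lower cluster stays at baseline despite short recovery and rising doses, leaving two classes that the valley separates correctly. If P percent are bright with toxin and P₀ without, then P − P₀ failed out of 100 − P₀ initially intact. Percentage failure is thus 100 × (P − P₀)/(100 − P₀). Experience elsewhere is mixed, so verify the baseline match whenever conditions change.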